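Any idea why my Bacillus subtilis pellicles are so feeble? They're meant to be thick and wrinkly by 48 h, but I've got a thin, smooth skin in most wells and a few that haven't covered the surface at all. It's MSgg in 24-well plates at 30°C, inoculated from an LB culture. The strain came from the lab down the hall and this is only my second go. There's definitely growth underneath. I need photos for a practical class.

My best bet is the strain. Domesticated B. subtilis, such as 168 or PY79, often makes thin, smooth pellicles, so ask what you were given and run NCIB 3610 alongside it.

If only 3610 wrinkles, use that for your photos. If both struggle, remake the MSgg with fresh iron solution, checking the manganese (50 µM), glycerol and glutamate (0.5% each). Strain 168 also needs tryptophan. LB with 1% glycerol and 0.1 mM manganese sulfate is an easy fallback.

Dilute a mid-log starter 1:1000 into 1.5 to 2 mL per well and leave the plate completely undisturbed at 30°C, since knocks can sink young pellicles. Set up a spare plate for 72 hours, and photograph with the lid off against black, lit from the side.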